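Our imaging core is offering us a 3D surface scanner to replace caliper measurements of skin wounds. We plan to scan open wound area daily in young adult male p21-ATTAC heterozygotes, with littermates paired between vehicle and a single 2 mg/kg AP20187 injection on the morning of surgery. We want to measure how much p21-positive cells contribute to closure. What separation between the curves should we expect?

You may well see no significant separation, even if the cells matter. That dose before injury delays early closure in homozygotes, but not significantly in heterozygotes. Insufficient caspase from one copy is a possible reason, as is chance in small groups. Scanning and pairing may reduce noise, but neither tells you whether cells died. Postponing the dose to day 3 is no fix, as that gives no significant effect through day 6.

Since laboratories get differing results, build in your own check. Set the intraperitoneal injection at 3 hours before surgery, and scan at baseline and on days 1–3. Add homozygous pairs if available, and test the genotype-by-treatment interaction. In another full-sized set of mice, stain for p21 protein 24 hours after injection. Count each skin layer separately, looking for a partial dermal fall even if keratinocytes hold steady.

Stay with heterozygotes if their dermal loss is clear and matches any homozygotes tested. If it's weak, try homozygotes under identical conditions and adopt them if they lose clearly more cells.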